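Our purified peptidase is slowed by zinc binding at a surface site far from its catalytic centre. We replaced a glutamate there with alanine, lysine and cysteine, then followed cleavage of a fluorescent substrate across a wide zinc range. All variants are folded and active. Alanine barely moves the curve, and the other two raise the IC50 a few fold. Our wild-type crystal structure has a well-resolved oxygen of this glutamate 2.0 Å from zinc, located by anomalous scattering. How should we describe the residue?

Most people would call the glutamate a ligand and fit the curves to describe its contribution, and here that is right.

The reasoning follows from what each measurement senses. Activity depends on both zinc binding and its consequences for catalysis. If a share f responds with midpoint K1 and the rest with midpoint K2, relative activity is the sum f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). No term specifies which atom touches zinc. Thus, when only a modelled loop proposes a contact and alanine is silent, modest lysine or cysteine shifts cannot save the proposal. Remote charge or a newly created contact could explain them.

Your contact comes from diffraction, with the metal identified and the oxygen at bonding distance. The quiet alanine mutant then suggests that the remaining site can function without it.

Compare one-component and two-component fits, tabulate K1 and f, and describe a ligand that is largely dispensable for inhibition. Agreement between structures and mutants varies among labs, so check that your crystallisation and assay conditions are comparable.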